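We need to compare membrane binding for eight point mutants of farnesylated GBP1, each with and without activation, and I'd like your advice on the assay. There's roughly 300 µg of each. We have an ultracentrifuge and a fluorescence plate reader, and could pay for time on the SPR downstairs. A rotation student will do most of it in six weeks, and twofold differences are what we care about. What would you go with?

I'd use liposome flotation, which a student can learn quickly and which resolves twofold differences. Avoid co-sedimentation, because activated GBP1 forms polymers that pellet without lipid.

- Use brain polar lipid vesicles, since Folch fraction I can favour free polymers. That preference may not hold everywhere, so check your batch with wild type.
- Start with 1 µM protein in 50 µl, comparing GDP alone with 200 µM GDP, 300 µM AlCl₃ and 10 mM NaF, both with 5 mM MgCl₂.
- Titrate wild type over 0.05 to 2 mM lipid, then test mutants at three subsaturating concentrations. Triplicates with lipid-free controls need under 100 µg each.
- Adjust to 30% sucrose, overlay with 25% and 0% in matching buffer, spin at 240,000 g for an hour at 22 °C and quantify top and bottom fractions on gels.

If recovery is erratic in week one, switch to plate-reader FRET with labelled protein and vesicles. I'd only pay for SPR if you need kinetics, since polymerisation complicates the fitting.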